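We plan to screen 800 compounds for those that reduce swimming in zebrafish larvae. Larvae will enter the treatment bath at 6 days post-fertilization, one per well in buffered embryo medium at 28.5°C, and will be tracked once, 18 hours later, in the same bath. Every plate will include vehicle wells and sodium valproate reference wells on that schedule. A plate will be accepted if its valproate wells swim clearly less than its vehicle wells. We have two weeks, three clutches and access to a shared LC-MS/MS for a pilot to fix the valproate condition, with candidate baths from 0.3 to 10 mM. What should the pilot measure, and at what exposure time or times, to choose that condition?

The valproate wells have one job, which is to swim clearly less than vehicle wells after 18 hours in the bath, reliably enough that good plates aren't rejected. I need to work out what could stop a concentration from doing that.

Valproate has a pKa near 4.8, so at neutral pH less than 1% is in the readily permeating form. Uptake could take hours, and internal levels may remain well below the bath. A one-hour test could therefore favour a concentration that kills overnight. But the screen reads at a fixed time, and a pilot read at that same time includes whatever uptake, elimination and adaptation have occurred, whether or not they have reached a plateau.

Might the bath run down? A larva occupies under a microlitre in a few hundred, so even tenfold accumulation would remove only a few percent. Sodium valproate is soluble and stable, and I expect little loss to plastic. Measuring bath or tissue concentrations by LC-MS/MS wouldn't alter which condition I picked. Time of day and dwindling yolk will affect swimming, but the vehicle wells share both.

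The concern I keep is toxicity. Towards 10 mM, larvae may be still because they are dying, and a reference near that edge could behave erratically between clutches. Three clutches should reveal gross variation. If individual activity varies by about half the vehicle mean, eight wells per group give a standard error on the difference of around 25%, so I want a reduction of roughly 70%.

I would measure distance swum at 18 hours only, using vehicle and 0.3, 1, 2, 3, 5 and 10 mM, with about twelve larvae per condition per clutch under the exact screening schedule, and leave the LC-MS/MS unbooked. My one check would be to score heartbeat and gross appearance straight after tracking. I'd choose the lowest concentration that strongly suppresses swimming in all three clutches while leaving larvae alive and intact. I'm confident in that design, though the winning concentration remains open.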